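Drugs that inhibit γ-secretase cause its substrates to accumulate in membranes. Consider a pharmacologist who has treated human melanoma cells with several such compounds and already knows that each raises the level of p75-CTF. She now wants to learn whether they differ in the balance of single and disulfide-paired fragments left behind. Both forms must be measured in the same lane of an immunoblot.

Protecting the disulfide by excluding reductant seems logical, but can leave a smear and an underestimated monomer. Aggregation is the likely, though unproven, cause. She should instead prepare every lysate identically in sample buffer with 1% β-mercaptoethanol. This is enough to resolve the smear, yet spares the transmembrane bond (Cys257 in rat numbering) that ordinary 5% buffer may cleave. As this concentration is not an established optimum, she should first examine one lysate at 0%, 1% and 5% in spaced lanes, looking for two clean bands at the middle concentration.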